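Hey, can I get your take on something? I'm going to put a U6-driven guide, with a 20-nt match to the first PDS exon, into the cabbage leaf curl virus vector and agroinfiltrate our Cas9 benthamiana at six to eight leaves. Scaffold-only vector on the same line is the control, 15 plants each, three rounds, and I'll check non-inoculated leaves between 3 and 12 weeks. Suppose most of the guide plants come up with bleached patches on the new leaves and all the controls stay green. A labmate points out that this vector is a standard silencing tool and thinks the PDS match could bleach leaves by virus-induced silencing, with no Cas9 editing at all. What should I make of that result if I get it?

Let's ask what makes this virus a good silencing tool. It normally carries a gene fragment of a hundred or more bases, which becomes double-stranded RNA and is diced into many different 21 to 24 nucleotide siRNAs matching the transcript.

Our insert offers just 20 matching bases, below the roughly 23 at which even weak silencing usually begins. Viral transcription could bring the guide into double-stranded RNA, but only a few precisely positioned siRNAs would contain nearly the whole match. We can't strictly exclude some knockdown, and the scaffold control doesn't test it, but bleaching needs a large drop in PDS. Getting that in most plants from this insert is unlikely.

For editing, we have what we need: Cas9 throughout the plant, a replicating guide source and weeks of exposure. Provided the guide matches both benthamiana PDS copies, we expect white patches where cells have lost the functional alleles. Green controls argue against bleaching from infection itself.

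So we should read that result as Cas9 editing of PDS in systemic leaves. Sequencing both copies from white patches should confirm it, with indels about three bases upstream of the PAM. For your labmate, we can put the same guide vector into Cas9-free plants, which should stay green.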